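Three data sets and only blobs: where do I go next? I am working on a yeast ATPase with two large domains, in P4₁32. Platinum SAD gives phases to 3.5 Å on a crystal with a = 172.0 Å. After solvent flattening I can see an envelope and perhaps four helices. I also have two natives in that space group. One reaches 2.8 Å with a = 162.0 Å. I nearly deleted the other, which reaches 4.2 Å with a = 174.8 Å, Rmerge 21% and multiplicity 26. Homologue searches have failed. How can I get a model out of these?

Best answer: Keep the ugly one, because it should be your first partner for cross-crystal averaging. Its Rpim is roughly Rmerge/√(multiplicity − 1), or 21%/5 ≈ 4%, which is fine if the outer-shell I/σ holds up. Its cell differs by 1.6%, which can add phase information while probably leaving the conformation alone.

Your best native has lost about a sixth of its volume. That much squeezing can rearrange domains, and then averaging blends unrelated density however long you refine the operator.

Draw a mask around your tentative helices and envelope. Give DMMULTI the platinum phases plus amplitudes and sigmas from the 4.2 Å set. Start the molecule in the same orientation and position relative to the symmetry axes, and refine from there. Hope for a recognisable fold, but don't count on side chains.

Then use each domain's averaged density as its own molecular-replacement model against the 2.8 Å data. Combine the solutions, build if both domains are readable, and watch Rfree.

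This advice has little precedent behind it, so you can run both pairings and compare connectivity yourself.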